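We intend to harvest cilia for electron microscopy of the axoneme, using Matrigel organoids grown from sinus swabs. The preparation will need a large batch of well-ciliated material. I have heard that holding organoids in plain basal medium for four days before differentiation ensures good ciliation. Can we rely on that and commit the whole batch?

Work backwards from the grid. Axoneme yield depends on how many organoids are ciliated, and that goes with their shape. Nasal swab organoids mostly expand as solid balls, and those that remain solid bear very few visible motile cilia. Sinus cultures may behave similarly, so switching directly could leave you little to harvest.

This suggests opening the lumens first. Expand for ten days, give four days in Advanced DMEM/F-12 supplemented solely with HEPES, GlutaMAX and penicillin/streptomycin at 1% each, then 6–10 days in PneumaCult-ALI plus 10 µM DAPT. Renew these last two media on alternate days.

Healthy nasal lines ciliate densely on that schedule. It does not follow that they would do worse without the basal days, or that sinus lines will respond alike, and laboratories' findings disagree.

Therefore, watch for solid growth and put a few wells from one passage of each line through each route. Score every organoid for a lumen and for beating 10 and 14 days after withdrawing expansion medium. Pretreat the harvest batch if clearly more beat that way, and otherwise switch it directly.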